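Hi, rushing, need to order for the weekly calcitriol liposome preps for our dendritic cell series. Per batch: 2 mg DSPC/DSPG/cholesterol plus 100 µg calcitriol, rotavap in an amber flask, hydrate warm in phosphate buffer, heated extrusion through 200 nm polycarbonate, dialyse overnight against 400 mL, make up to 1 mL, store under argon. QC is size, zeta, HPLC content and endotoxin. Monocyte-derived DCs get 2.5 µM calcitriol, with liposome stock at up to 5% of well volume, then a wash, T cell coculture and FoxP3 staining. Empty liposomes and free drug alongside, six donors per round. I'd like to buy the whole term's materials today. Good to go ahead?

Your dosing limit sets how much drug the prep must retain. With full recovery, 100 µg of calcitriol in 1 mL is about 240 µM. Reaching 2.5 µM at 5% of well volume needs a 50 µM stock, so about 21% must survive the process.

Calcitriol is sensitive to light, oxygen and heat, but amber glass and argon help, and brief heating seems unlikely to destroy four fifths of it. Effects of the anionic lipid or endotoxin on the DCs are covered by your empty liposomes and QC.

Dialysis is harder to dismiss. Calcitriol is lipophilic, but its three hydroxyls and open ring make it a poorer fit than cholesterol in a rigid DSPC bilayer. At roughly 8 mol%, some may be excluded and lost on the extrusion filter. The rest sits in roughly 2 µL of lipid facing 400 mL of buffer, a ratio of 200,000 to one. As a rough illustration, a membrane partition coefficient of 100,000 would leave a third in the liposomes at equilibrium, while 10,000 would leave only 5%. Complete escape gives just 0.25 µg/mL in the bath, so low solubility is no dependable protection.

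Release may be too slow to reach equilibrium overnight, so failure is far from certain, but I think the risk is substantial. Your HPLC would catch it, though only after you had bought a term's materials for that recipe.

Both losses, on the filter and into the bath, depend on how well the bilayer accommodates calcitriol. So does this experiment need such a tightly packed one? You are adding liposomes to cultured cells and washing them off, with no stated need for rigidity. An unsaturated lipid such as DOPC forms a looser, fluid membrane that should take up a bent molecule more readily. Adding more drug to DSPC is unlikely to help if it is already being excluded, and the 5% cap prevents you from making up the dose with volume.

I would replace DSPC with DOPC and buy only enough for a first batch today, keeping 2 mg of lipid and 100 µg of calcitriol. Order for the term once HPLC confirms comfortably more than 21 µg/mL after dialysis.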